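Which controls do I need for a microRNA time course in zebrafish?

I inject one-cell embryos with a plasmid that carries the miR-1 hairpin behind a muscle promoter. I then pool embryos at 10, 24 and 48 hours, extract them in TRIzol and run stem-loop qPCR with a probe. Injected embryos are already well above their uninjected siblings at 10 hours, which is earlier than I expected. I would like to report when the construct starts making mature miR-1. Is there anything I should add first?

Most people would add a minus-RT well, see nothing and trust the early signal. That control can pass even when you are measuring injected plasmid. TRIzol lets some DNA through, and hairpin-encoding DNA can light up these assays, probe included. The signal largely depends on the RT step, probably because reverse transcriptase accepts DNA templates too. It could look just like early expression.

Divide the RNA from every time point in two. Give one half RNase-free DNase I (4 units per 5 µg in 20 µL, with buffer and RNase inhibitor) and handle the other identically without enzyme. After an hour at 37°C, add EDTA to 5 mM and heat at 75°C for 10 minutes. Chill, requantify and use 10 ng per RT.

Subtract reference Ct from miR-1 Ct to get ΔCt. Your overestimate is roughly 2^(ΔCt digested − ΔCt mock). Judge onset from digested injected embryos against digested siblings.

The evidence comes from a few assays in transfected cells, so check yours by putting plasmid alone through both treatments and the full assay. Any signal should vanish with digestion.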